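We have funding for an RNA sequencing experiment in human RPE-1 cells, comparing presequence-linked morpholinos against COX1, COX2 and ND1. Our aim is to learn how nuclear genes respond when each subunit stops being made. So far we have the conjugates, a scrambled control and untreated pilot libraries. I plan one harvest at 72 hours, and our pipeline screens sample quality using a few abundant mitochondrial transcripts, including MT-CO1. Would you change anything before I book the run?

Take the targeted transcripts out of your quality filter and add earlier harvests. Morpholinos do not cleave their targets, but a COX1 blocker can still cause a prompt, deep fall in COX1 mRNA in cultured human cells. Your filter could flag successful treatments as damaged samples.

1. Optimize delivery first. Aim each blocker at about the first 40 nucleotides, and adjust the dose from 2 µM with an endosomal delivery reagent.
2. Establish silencing by labeling nascent mitochondrial proteins under emetine. Look for reduced COX1 synthesis by three hours, since an immunoblot takes days to change. COX2 or ND1 could be silenced with no fall in reads, so assess each individually.
3. Harvest at about 6, 24, 48 and 72 hours. Decide specificity from the first three, because untargeted mitochondrial RNAs can slip slightly by the last.
4. Express each target relative to stable nuclear RNA and to several untargeted mitochondrial RNAs, then divide treated by control. Selective loss survives both normalizations. Confirm by qPCR using 2^(−ΔΔCt), and check that mitochondrial DNA is steady.
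5. Add an oligo complementary to a site roughly 200 nucleotides into COX1, and show that it permits translation. It should leave the transcript alone. Your scramble never binds, so it cannot test whether binding is enough.
6. Include thiamphenicol by itself and with the COX1 blocker, reading out synthesis and RNA. Depletion by the drug but not the internal oligo favors impaired translation as the cause, and the pair may deplete further. Labs report falling, rising and unchanged COX1 mRNA under ribosome inhibitors, with no known explanation, so the drug need not reproduce a real morpholino effect.
7. If you later sequence ribosome-associated RNA, collect it early and divide its fold change by that of input RNA.

The depletion evidence rests on one cell line, so pilot this in intact RPE-1 cells. Isolated mitochondria retain silenced messages and cannot substitute. Claiming faster decay would also require half-life measurements.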